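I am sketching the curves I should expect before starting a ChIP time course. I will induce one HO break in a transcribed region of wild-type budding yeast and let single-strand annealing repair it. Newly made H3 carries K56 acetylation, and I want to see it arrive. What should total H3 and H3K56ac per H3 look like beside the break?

I should draw H3 falling and recovering, which is my evidence of reassembly. The ratio won't rise, though, because sirtuins deacetylate the mark and stop it building up.

To see it, I need sister cultures with and without 25 mM nicotinamide, each compared with its own precut ratio. I expect a rise at the treated break and none at an uncut locus, and I'll check that repair and H3 recovery match between cultures. Even that rise will fade, so one late harvest could miss it. I'll sample closely from HO induction through repair.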